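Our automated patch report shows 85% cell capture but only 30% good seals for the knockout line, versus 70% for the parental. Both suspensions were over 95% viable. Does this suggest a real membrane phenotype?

Not on its own. The difference is worth following up if it repeats, but I'd first suspect that the knockout tolerates harvesting less well. Viability dyes only show that the membrane excludes dye, and capture only shows that something is blocking the hole, so blebbed cells can pass both and still seal badly.

Look at both suspensions under phase contrast just before loading, checking for blebs, debris, clumps and cell size. Blebs point to handling, so harvest at 50 to 70% confluence with Accutase, pipette minimally, and allow about 30 minutes of recovery in HEPES-buffered medium. Debris calls for an extra gentle wash, while a size difference may need different suction or a different hole size.

Then run both lines on the same chip on three separate days, matching density and time since harvest and swapping their positions. Treat each preparation as the replicate, and check whether seals fail to form or are lost at break-in, since the latter suggests the pressure protocol.

If the gap persists, manually patch cells that haven't been lifted. Normal seals there would implicate suspension handling or the chip. I'd believe a membrane phenotype if it appeared in a second independent clone and was rescued by restoring the gene. If you only need currents, running a little over twice as many knockout wells may do.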